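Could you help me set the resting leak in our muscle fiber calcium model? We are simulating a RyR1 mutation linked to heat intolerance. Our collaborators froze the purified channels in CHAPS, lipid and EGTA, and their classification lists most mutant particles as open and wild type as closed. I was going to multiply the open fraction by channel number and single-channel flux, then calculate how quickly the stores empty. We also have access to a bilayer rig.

Particle fractions describe channels in their preparation, and CHAPS with lipid can leave a sensitized mutant mostly open even when it barely opens in membranes. Closed wild type does not exclude this, so your leak could be enormously overestimated. Record both channels at rest and with 2 mM ATP at 40 nM free calcium. Check that identically prepared grids rank them as the stimulated recordings do, without expecting equal values. Detergent is the likely but unproven cause of any excess opening. For your model, use open probabilities measured under fiber-like ATP, magnesium and calcium concentrations.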